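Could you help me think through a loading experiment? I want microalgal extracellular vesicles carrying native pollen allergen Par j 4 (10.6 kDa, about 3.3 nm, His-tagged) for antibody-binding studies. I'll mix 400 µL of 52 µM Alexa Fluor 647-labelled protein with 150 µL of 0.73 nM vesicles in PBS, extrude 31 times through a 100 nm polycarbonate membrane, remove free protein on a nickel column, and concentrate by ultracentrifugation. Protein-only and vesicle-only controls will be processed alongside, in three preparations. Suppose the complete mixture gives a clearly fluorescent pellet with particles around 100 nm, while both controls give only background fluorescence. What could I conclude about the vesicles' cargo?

Extrusion deforms vesicles and can transiently open their membranes, letting surrounding solution in before they reseal. A 3.3 nm protein can enter this way. The nickel column then captures protein with an accessible His tag, while enclosed protein passes through with the vesicles. Ultracentrifugation pellets those vesicles and leaves nearly all remaining free 10.6 kDa protein in the supernatant.

Your mixture contains about 38 µM protein, and a 100 nm vesicle encloses roughly 4 × 10⁻¹⁹ litres. Full equilibration would therefore give roughly ten molecules per vesicle. With about 7 × 10¹⁰ vesicles, that is at most around a picomole trapped passively, out of 21 nanomoles supplied. This is a tiny fraction, but readily detectable with Alexa Fluor 647.

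With such a large excess, I would first ask whether a little carry-over or extrusion-induced aggregation could account for the pellet. Your protein-only control goes through the same steps and stays at background, which argues strongly against both. The vesicle-only control excludes autofluorescence, including any from algal pigments.

You can therefore conclude that the vesicles carry labelled Par j 4, associated firmly enough to survive the column and pelleting. Passage through the nickel column favours an internal location, although protein stuck to the outside with its tag hidden could also get through. The bulk signal doesn't tell you whether every vesicle is loaded.

For your antibody work, describe it as vesicle-associated Par j 4 and compare binding to intact and gently detergent-lysed vesicles, with free protein in the same detergent as a reference. Enclosed allergen should become available only after lysis, whereas exposed allergen should bind antibody on intact vesicles.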